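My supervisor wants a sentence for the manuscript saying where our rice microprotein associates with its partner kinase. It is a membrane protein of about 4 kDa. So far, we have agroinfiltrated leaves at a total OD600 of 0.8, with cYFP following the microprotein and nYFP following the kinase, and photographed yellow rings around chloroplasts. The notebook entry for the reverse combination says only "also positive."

Positive where, though? Exchanging fragments can change which organelles light up, and even cYFP is twice this microprotein's mass, enough to obscure a sorting signal. Those rings could be incomplete or misplaced. Before writing, I need both combinations photographed beside every organelle marker, including mitochondria and ER. Then I should move the fragment to the microprotein's front end and repeat. The inoculum is high too, so I will restart at 0.1 per strain and vary it. My sentence will specify which constructs and doses gave which locations.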